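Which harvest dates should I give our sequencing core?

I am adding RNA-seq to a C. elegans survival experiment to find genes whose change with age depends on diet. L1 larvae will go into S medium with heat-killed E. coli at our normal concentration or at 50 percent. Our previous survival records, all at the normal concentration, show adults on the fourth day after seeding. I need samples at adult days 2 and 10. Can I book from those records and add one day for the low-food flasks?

Hold the booking until you know that the low-food flasks will contain adults. Heat-killed E. coli can support normal growth with almost nothing to spare, so halving it may send larvae into dauer arrest. Your supposed diet genes would then largely reflect the difference between dauers and adults. Your records show only that the normal concentration is enough.

For a question about adult aging, the best fix is to grow everyone on the normal concentration, wash them as young adults, and then divide them between the diets. Both groups share adult day zero, and you harvest 2 and 10 days later. If you use live bacteria for rearing, plate a sample after washing to check for carryover.

If you need the diet to act during development, work in this order.

1. Settle on one heating temperature, heating time, storage routine and worm density.
2. Seed L1 larvae on your actual batch at 200, 100, 75, 50 and 25 percent of normal, alongside matching live-food cultures that reveal the effect of heating.
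3. Count the fraction of adults daily for about a week. If you see thin, dark larvae that do not pump, test a sample in 1 percent SDS, which dauers survive.
4. Accept only concentrations at which nearly everyone matures. If 50 percent fails, use a milder cut, increase the baseline or return to adult restriction. Sequencing the rare escapers would give you a selected subpopulation.
5. Book the harvests from each group's observed maturation date. Verify adulthood again in the real run, and repeat the test whenever the batch changes.

Avoid casually rescuing growth with peptone, which can itself shorten life. Live food can tolerate dilution by a few tens of times, but it can also metabolize any compounds you add.

The evidence for the twofold figure is thin, so let your own dilution series decide.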